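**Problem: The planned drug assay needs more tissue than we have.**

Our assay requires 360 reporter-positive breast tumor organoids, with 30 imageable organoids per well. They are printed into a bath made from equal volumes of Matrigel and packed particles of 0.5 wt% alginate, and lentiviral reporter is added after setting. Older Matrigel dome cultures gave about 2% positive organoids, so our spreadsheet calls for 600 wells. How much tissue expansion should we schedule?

The alginate microgels in your bath make the dome figure inapplicable. This 1:1 composite largely removes Matrigel's barrier to lentiviral delivery, although bulk alginate pore sizes would suggest otherwise. Budget for a positive fraction of 0.8–0.9.

Divide the labeled organoids needed by the product of organoids per well and positive fraction. Here, 360 ÷ (30 × 0.8) gives 15 wells, so expand tissue for that number plus controls and spares. The estimate rests on one organoid type and reporter. Run a few pilot wells and substitute your own fraction before committing.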